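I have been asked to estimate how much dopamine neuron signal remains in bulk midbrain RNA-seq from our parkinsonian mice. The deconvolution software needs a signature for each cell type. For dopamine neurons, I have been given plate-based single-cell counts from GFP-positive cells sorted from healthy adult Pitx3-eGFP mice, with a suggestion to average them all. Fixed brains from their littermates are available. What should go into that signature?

I should build it only from clusters co-expressing Th, Slc18a2 and Slc6a3, summed per animal. Pitx3-eGFP also marks Dat-low neurons, about half non-dopaminergic, and adult isolation can raise their share from around a tenth to over half. Averaging everything could make glutamate and GABA neurons count as surviving dopamine neurons.

I'll keep Dat-low clusters separate and report that this excludes some Th-positive cells. Because the skew's size is uncertain, I'll count GFP, TH and Slc6a3 overlap in littermate sections, including the midline, and take any subtype weights from tissue.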